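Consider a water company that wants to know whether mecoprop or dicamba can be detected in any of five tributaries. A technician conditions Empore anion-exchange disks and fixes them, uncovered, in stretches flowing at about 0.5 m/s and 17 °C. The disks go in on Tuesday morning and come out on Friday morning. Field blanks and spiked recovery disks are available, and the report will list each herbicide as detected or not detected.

Bare disks become a liability when left in swift river water for about a week or more, as they can weaken until processing is difficult. These were exposed for three days, within the one to four days that suit uncovered screening, so the analysis proceeds normally. Dry the disks, elute each with 10 mL of 9:1 ethyl acetate/acetic acid, and evaporate all the acetic acid before methylation. Analyse them alongside the blanks and recovery disks, then report detections for each tributary. No membrane was needed, and the faster uptake helps in so short a survey.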